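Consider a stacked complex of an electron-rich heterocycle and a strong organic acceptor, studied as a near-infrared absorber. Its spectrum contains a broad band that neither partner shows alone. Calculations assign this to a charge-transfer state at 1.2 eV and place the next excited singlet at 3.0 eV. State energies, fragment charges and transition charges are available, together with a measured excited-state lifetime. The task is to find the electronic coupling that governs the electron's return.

Data like these arise when a high-lying donor orbital faces a low-lying acceptor orbital, so that moving an electron between molecules costs much less than exciting either one.

When those costs are similar, charge-transfer and local excitations mix. A pairwise calculation then multiplies a contaminated transition charge by the large ground-state gap. It can overstate recombination couplings by factors of 30 to 100, even for largely pure states, whereas separation couplings vary up or down by about threefold at most. Such systems need multistate treatment.

In the present complex, 1.8 eV separates the charge-transfer state from the next excitation. The standard two-state fragment charge difference equation therefore suffices:

|V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

Set ΔE to 1.2 eV, use each state's donor-minus-acceptor charge for Δq₁₁ and Δq₂₂, and use the transition value for Δq₁₂.

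Reports differ on how widely multistate effects matter. As a routine check, convert V into a Marcus–Levich–Jortner rate, provided the coupling is weak, and compare it with the observed decay.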